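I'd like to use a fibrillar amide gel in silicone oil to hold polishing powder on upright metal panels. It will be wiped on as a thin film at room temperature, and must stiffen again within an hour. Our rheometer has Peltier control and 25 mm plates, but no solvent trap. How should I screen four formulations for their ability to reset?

Evaporation is the usual concern in long runs, but silicone oil of the ordinary nonvolatile grades needs no trap at room temperature.

Think instead about how hard the job treats the material. A recovery test gentler than real use can flatter a sample, probably because a structure can flow while much of it survives, ready to reconnect. Wiping imposes strains far above 100%, so a screen that merely makes your gels yield could select one that stays runny on the panel.

G″ exceeding G′ doesn't show that the network is destroyed. A gel of this kind can heal almost fully from 100% strain, yet barely recover from several hundred percent. Test fresh samples at both 100% and 700%, using three cycles of 10 minutes' breaking and 50 minutes' recovery at a probe strain linear for all four. The evidence for 700% is thin, so treat it as a starting limit. Divide recovered G′ by the original baseline, and choose mainly on the severe result.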